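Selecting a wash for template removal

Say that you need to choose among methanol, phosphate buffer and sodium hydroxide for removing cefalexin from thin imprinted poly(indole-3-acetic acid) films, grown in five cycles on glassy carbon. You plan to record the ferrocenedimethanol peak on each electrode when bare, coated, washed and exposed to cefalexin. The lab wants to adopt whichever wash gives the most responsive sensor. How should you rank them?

1. Replace ferrocenedimethanol with 10 mM ferricyanide in 20 mM phosphate. This matters most. The unextracted film suppresses ferrocenedimethanol, hexaammineruthenium and ferricyanide, but the extracted film clearly hinders only ferricyanide. The other two barely report rebinding, so a good wash could appear to give a dead sensor. The polymer's acidic groups are no reason to avoid the anion.

2. Grow matched films, so that only the wash varies. Run five cycles from −1.0 to +1.2 V versus Ag/AgCl at 100 mV/s in 1 mM indole-3-acetic acid, 0.5 mM cefalexin and 20 mM phosphate, pH 7.2–7.4. Make one film per measurement, because re-extracted films are unreliable.

3. Prepare two controls for each wash. Films grown without cefalexin reveal nonspecific adsorption, and imprinted films incubated without analyte reveal the effect of soaking.

4. Extract in 2 mL of stirred wash for 30 minutes at room temperature. Include 0.1 M NaOH as the benchmark, since methanol, phosphate buffer, shorter times and a full hour all work less well on this film. Rinse with 10 mL of ultrapure water between steps to limit carryover.

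5. Record the starting peak, I₀, now, because rebinding acts on the extracted film. Use differential pulse voltammetry from +0.55 to −0.30 V, with −100 mV, 50 ms pulses at 20 mV/s.

6. Incubate for 30 minutes at room temperature in 2 mL of stirred aqueous cefalexin, covering 10–1000 nM across the set. Rinse and record the new peak, I.

7. Plot S = (I₀ − I)/I₀ against log concentration, which allows for differing starting currents. Expect well-extracted imprinted films to lose roughly a quarter to two-thirds of their peak, and non-imprinted films a tenth to a third.

8. Rank the washes by their margin over the controls, since neither recovered current nor a large fall proves specific binding. Adopt the wash whose imprinted response most clearly exceeds both.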